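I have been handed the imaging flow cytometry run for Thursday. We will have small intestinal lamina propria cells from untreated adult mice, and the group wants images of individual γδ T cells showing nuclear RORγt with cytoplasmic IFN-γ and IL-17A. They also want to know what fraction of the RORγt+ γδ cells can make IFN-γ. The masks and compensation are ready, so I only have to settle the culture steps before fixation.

The camera can only record what I induce, and PMA/ionomycin alone will induce almost no IFN-γ here. IL-12 would be my reflex, but it would cost me producers, mostly the IL-17A/IFN-γ double positives we want to photograph.

So I'll start with mouse IL-23, 40 ng/mL, for 3 hours at 37°C with secretion unblocked. Then I'll add PMA (50 ng/mL), ionomycin (750 ng/mL) and monensin (GolgiStop, 1 µL/mL) for 3.5 hours. The evidence for preferring IL-23 is thin, so I'll prime a sister well with 20 ng/mL IL-12 and compare.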